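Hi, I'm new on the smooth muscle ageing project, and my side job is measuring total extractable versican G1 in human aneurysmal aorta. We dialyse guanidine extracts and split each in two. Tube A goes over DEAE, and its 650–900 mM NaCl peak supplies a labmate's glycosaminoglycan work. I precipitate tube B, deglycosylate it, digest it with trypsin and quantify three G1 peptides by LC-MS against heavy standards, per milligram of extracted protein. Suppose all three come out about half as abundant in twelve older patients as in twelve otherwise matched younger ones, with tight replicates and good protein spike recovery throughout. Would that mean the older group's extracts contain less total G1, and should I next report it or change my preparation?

The first thing I need to follow is where the G1 goes. It exists both in intact versican and in cleaved fragments carrying little or no glycosaminoglycan, and those fragments could be a large pool in aneurysmal aorta. A high-salt DEAE cut would miss them, but only tube A sees that column. Tube B is unfractionated, and trypsin should release the same G1 peptides from either form.

Could handling lose half the material in just one group? Heavy peptides cannot correct losses before their addition, but the protein spike recovers well throughout. Native G1 may reassociate with hyaluronan during dialysis, though those complexes stay inside the membrane and should come down with the bulk protein. I see no sign of a loss approaching twofold.

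Older protein can carry glycation, oxidation or deamidation that hides a peptide from a targeted assay. To explain this result, though, modification would have to remove about half the signal from three different sequences, each with its own chemistry. The same objection applies to cleavage within a measured peptide. Less G1 is the simpler explanation.

That leaves the denominator and the extraction. Extra plasma protein could dilute G1, but total protein would need to double, and G1 per milligram would still really be lower. Crosslinking could leave more G1 behind in older tissue, which would matter for a claim about the whole wall. The stated measurement is extractable G1 per milligram of extracted protein, so neither undermines it. Twelve matched patients per group is a reasonable basis for a difference this large.

Yes, I would be fairly confident in that reading, and I would report it without changing the preparation. The older patients' extracts contain about half as much total extractable versican G1 per milligram of extracted protein.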